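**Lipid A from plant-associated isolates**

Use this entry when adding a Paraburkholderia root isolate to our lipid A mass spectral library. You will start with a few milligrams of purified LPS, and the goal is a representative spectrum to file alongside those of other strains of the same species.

Most people start with 1% acetic acid and 1% SDS for an hour at 100°C. Try that on a portion only, since Paraburkholderia might share the strain-dependent resistance of Burkholderia pseudomallei.

1. Silver-stain a gel of equal treated and untreated loads, including a cleavable control. Surviving LPS bands reveal failure.
2. If they survive, double both reagents, then double again if necessary, sampling hourly for four hours each time. If core differences cause resistance, a relative's conditions could mislead.
3. After escalation, check a second hydrolysis method and an acid-damage control to catch artifacts.
4. Give your isolate the mildest treatment that removes those bands.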